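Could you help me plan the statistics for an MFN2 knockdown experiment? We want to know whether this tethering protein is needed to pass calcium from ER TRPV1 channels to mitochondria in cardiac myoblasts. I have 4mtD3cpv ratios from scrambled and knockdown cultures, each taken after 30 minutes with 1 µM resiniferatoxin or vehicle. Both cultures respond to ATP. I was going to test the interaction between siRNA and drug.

An interaction test on these ratios could wrongly declare MFN2 dispensable, because even the controls may show no transfer. A slow ER leak can stay below what 4mtD3cpv resolves, despite good ATP responses. Moreover, by 30 minutes resiniferatoxin can lower matrix Ca²⁺ and reduce ER–mitochondria contacts. Establish the early response first.

1. Titrate the agonist against an ER sensor, allowing for about 10 µM. Check that release is similar in both cultures.
2. Express the more sensitive mito-R-GECO1 for 48 hours.
3. In Ca²⁺-free buffer with 1 mM EGTA, acquire frames every 5 seconds through baseline and several minutes of agonist. End with 1 µM ionomycin.
4. Subtract background and divide each cell's fluorescence change by its baseline. Include time-matched vehicle and count responders.
5. Test 10 µM 5′-iodoresiniferatoxin before agonist and alone. Monitor matrix pH too, since the limited evidence behind this approach leaves alkalinization unexcluded.

Once scrambled cells show a rise, run your interaction test on those early responses, using independent cultures as replicates.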